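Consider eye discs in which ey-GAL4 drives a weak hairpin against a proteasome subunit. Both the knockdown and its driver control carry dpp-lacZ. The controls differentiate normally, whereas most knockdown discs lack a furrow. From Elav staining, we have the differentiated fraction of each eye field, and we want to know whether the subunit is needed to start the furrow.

Let the driver-only fraction be B. RNAi subtracts K, the reporter subtracts R, and their interaction subtracts I. Our groups measure B − R and B − R − K − I, so their difference is K + I.

Normal controls establish only that R is near zero. Since weakened tissue can cross a threshold, I may be large enough to make slow progression resemble failed initiation.

Therefore add reporter-free control and knockdown siblings, whose difference gives K. Subtract that from the first difference to obtain I. Judge initiation and measure phospho-Mad in the reporter-free discs, where posterior medial photoreceptors show that the furrow started.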